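When does a blank result mean that nothing is there? Yeast lacking phosphate transporters are used to test candidate replacements, with growth as the signal. A weak but real transporter can give no growth, probably because it must supply the cell's whole phosphorus demand. A second phosphorus source can let its contribution show.

Vaccinated trout are graded for side effects on a scale built around abdominal adhesions. Pigmentation counts only at the top grades, so a fish with pigmented lesions and no adhesions scores as nearly unharmed. Both tests demand more than the thing sought, and so undercount it.

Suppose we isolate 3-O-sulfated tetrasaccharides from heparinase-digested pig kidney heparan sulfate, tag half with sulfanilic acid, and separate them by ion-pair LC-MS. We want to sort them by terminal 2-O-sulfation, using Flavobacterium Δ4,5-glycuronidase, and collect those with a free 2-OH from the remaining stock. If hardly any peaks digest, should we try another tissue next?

Here too, a candidate must clear two hurdles: having a free 2-OH, and otherwise suiting the enzyme. An unsuitable one would be overlooked like the weak transporter or the pigmented fish, and we could abandon a good source. No supplement is established for rescuing this readout, so we need a separate measurement, as with the trout.

In heparin, such tetrasaccharides often resist despite a free 2-OH, probably partly because the enzyme favours a 6-O-sulfated neighbour. Resistance does not establish 2-O-sulfation. For kidney material the problem is only a suspicion, so check before changing tissue.

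1. Dilute 100 µL of tagged material fourfold in 5 mM sodium phosphate, pH 7.0.
2. Incubate with 20 milliunits of Δ4,5 2-O-sulfatase for 24 hours at room temperature, beside untreated and known 2-O-sulfated controls.
3. Look for conversion to products 79.96 Da lighter, with altered retention. Unchanged peaks probably have a free 2-OH.
4. Compare untagged spectra with standards of both types. Terminal 2-O-sulfation should lower the maximum near 232 nm by about 2 nm. Assign peaks where both tests agree.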